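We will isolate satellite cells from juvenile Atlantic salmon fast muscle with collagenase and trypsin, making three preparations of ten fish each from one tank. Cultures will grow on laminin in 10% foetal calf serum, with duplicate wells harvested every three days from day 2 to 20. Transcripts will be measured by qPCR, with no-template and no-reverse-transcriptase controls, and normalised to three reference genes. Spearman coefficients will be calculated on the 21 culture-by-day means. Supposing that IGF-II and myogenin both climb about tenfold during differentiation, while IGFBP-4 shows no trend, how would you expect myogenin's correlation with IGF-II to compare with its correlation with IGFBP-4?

Let's start with what the qPCR responds to, which is each transcript's abundance across all the cells in a well, relative to the reference genes. We have seven harvest days in three cultures, and Spearman asks whether two genes put those 21 means in a similar order. If IGF-II and myogenin both climb tenfold, early samples rank low for both and later samples rank high. IGFBP-4, having no trend, is ranked mostly by noise and preparation.

Could we get that signal without the genes moving together? A preparation richer in myogenic cells might sit higher for both, and pooling would turn that offset into a correlation. To dominate, however, the offsets would have to rival the tenfold rise, which is about 3.3 cycles. Each preparation averages ten fish from the same tank, so we might roughly expect offsets of a cycle or less. That would shuffle neighbouring ranks while preserving the early-to-late order. Offsets matter more for flat IGFBP-4, but they cannot make it track myogenin's large change within each culture. Plotting the cultures separately would show this directly.

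We also divide every gene by the same reference value, so reference drift could create a shared rise. But if drift were all we had, IGFBP-4 would appear to climb too, and it doesn't. Smaller normalisation errors could add a little positive correlation to either pair.

So we should expect myogenin to correlate strongly and positively with IGF-II, as a rough estimate around 0.7 to 0.9, and somewhat less if one rises or plateaus well before the other. Its correlation with IGFBP-4 should be much weaker and near zero, with chance values of 0.2 or 0.3 in either direction being unsurprising. We can read that as IGF-II expression accompanying differentiation, although it does not show that either gene drives the other.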